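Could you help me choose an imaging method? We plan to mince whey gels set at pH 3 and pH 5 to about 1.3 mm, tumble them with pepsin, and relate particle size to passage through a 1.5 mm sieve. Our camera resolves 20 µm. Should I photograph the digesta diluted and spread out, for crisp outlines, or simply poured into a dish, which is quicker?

Resolution is the usual concern, but 20 µm is ample for millimetre particles. What matters more is that one option rearranges the sample before you measure it. Whenever pieces adhere, separating them gives you the size of the components, whereas a barrier meets the whole assembly.

Your pH 3 mince is sticky, and probably forms clumps that survive tumbling. Expect roughly a fifth to stay on the sieve in mid-digestion, while equally fine pH 5 mince passes completely. Diluted photographs could make the two look alike and overpredict passage at pH 3.

So photograph the poured digesta first. Use a separate tube from the one you sieve, pour gently, and shoot immediately, without staining or rinsing. Tilt the dish to see what moves together, measure each clump as one object, and report the share of area in objects wider than 1.5 mm. Only then dilute and photograph again. This pairing is untested, so pilot it, using the pH 5 gel to gauge accidental overlap.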